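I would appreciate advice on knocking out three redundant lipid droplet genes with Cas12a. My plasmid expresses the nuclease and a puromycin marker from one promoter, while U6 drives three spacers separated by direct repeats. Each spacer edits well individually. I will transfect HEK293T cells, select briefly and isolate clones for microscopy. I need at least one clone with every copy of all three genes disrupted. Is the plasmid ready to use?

Yes, go ahead with it. Compact arrays become a concern in stable rice transformation, where getting nearly every regenerant fully biallelic can require a dedicated Pol II cassette plus ribozymes flanking each crRNA. Even that finding varies between labs and needs checking locally. You are using human cells, in which Cas12a processes short U6-driven arrays and edits effectively, so there is no reason to rebuild.

1. Transfect and select as planned, then sequence the three amplicons from the pool to confirm that each guide works within the array.
2. Isolate single cells and expand the clones.
3. Sequence every target in each clone. HEK293T cells often carry more than two copies of a locus, so look for the absence of both wild-type and in-frame alleles.
4. Estimate the fraction f of clones disrupted throughout. In any further round, screening ln(0.05)/ln(1-f) clones gives a 95% chance of finding one.
5. Confirm protein loss where antibodies exist, and image several independent clones if you can.

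Should one gene edit poorly, try another spacer for it first.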